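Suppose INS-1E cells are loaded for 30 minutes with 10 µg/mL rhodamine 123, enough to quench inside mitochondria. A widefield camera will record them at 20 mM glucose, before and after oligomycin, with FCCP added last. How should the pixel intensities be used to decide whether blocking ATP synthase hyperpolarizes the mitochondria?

Ordinarily, falling whole-cell fluorescence is read as hyperpolarization, but that assumes constant mitochondrial brightness, which oligomycin lowers here.

Write whole-cell light as W = M + aC, with mitochondrial light M, cytosolic dye concentration C and constant a. Then ΔW = ΔM + aΔC, so W falls even when C holds steady. Nuclear light, N = bC with b constant, excludes M.

Therefore plot M separately, and measure background-subtracted, unfiltered nuclear regions that mitochondria never enter. Verify that glucose lowers N and FCCP raises it. Infer hyperpolarization only if oligomycin lowers both N and W more than vehicle does.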